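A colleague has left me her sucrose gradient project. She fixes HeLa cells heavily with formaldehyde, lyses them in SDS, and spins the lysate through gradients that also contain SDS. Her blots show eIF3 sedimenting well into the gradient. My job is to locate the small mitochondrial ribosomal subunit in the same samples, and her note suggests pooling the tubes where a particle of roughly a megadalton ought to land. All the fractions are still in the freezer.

Her suggestion assumes that the particle survived lysis. A centrifuge is no different from a sizing column in this respect, because SDS has already released whatever formaldehyde failed to join. The eIF3 result tells me about the cytosol. My target sits in the matrix, and it can fall to monomers even after 30 minutes in 6% formaldehyde. My working prediction is therefore the top of the gradient.

I won't pool yet. I'll reverse an aliquot of every fraction at 95 °C and probe several small-subunit proteins, using unfixed SDS lysate on a matching gradient to mark where free chains run. If they all travel together at that position, their agreement is no sign of assembly.

Then I'll run unfixed cells, gently lysed, on a native gradient. An intact particle there, with monomers in her preparation, would point to too few crosslinks, and I would collect the native material instead. Little is known about how widely matrix complexes behave this way, so each new compartment or target gets its own check.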